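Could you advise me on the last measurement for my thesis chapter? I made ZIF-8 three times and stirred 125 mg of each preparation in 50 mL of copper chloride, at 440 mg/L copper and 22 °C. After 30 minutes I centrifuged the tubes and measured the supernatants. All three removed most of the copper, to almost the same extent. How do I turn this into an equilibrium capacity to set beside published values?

You will need a longer run first. Your preparations may agree because all three were caught near the same temporary maximum. ZIF-8 can restructure in copper solution and surrender part of its load, even when there is solid to spare. At your dose, the final uptake might be a fifth to a quarter lower. Not every group sees this, so let your own curve decide.

Set up tubes to stop at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours. Separate each quickly and measure its copper concentration, Cₜ, in mg/L. Your uptake in mg/g is (440 − Cₜ) × 0.050/0.125.

Plot Cₜ first. If it falls and then recovers beyond the replicate spread, copper is being released, and pseudo-second-order fitting is unreliable. Quote the uptake where several late points in a row match within error, and call any peak transient.

Then use before-and-after diffraction to see which phase holds the copper, and weigh and digest the pellet to balance copper and zinc. Compare only with papers using similar contact times and copper-to-sorbent ratios.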